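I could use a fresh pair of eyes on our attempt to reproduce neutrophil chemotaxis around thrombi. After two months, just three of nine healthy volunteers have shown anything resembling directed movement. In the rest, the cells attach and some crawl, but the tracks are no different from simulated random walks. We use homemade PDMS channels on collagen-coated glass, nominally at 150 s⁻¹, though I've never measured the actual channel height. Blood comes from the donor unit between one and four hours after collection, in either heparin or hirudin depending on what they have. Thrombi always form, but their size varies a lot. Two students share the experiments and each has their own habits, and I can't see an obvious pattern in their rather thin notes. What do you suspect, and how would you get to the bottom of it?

I suspect blood age first, since platelets and neutrophils deteriorate within hours. Next come anticoagulant (heparin can disturb chemokines and adhesion), variable thrombi and channel height. Shear scales inversely with height squared, so a channel 20% too tall gives about 30% less. Also ask whether either student rinses or stops the pump before filming. Both can leave healthy cells slow and directionless, probably because the attractant gradient needs flow and growing thrombi.

Measure a cut section of PDMS, then have one student run three donors, ideally previous responders, using hirudin blood within an hour at 37°C, flowing at about 100 s⁻¹ throughout filming. Standardise collagen coating and thrombus growth time, and analyse similarly sized thrombi.

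Once that works, split donations to compare one versus four hours, heparin versus hirudin, and finally the students, logging everything, including rinses and pauses, on a shared checklist.

If fresh blood still fails, test the cells in an fMLP gradient. Normal chemotaxis there points towards the thrombi, so check platelet P-selectin and try fresh collagen.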